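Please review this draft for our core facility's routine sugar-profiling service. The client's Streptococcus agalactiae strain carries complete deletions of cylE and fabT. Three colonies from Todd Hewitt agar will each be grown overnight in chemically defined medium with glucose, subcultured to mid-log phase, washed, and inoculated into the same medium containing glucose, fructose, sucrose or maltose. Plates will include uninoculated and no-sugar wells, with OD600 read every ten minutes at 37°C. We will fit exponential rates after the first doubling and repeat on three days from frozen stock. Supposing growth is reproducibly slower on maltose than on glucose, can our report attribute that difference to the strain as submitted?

We are comparing one strain with itself on different sugars, so we need it to grow in the medium, the added sugar to support that growth, and optical density to track biomass. Let's start with the genotype. Losing cylE removes pigment and hemolysis, which doesn't compromise an OD600 reading. FabT represses fatty acid synthesis, so its deletion derepresses the pathway and gives us no reason to expect a lipid requirement in defined medium. Altered membrane composition could affect a sugar transporter, but that would be a real property of the submitted strain. We would need the parent and complemented strains only to blame a particular deletion.

Next, our cells arrive adapted to glucose, so maltose utilization has to be induced. Could we mistake that lag for a slow rate? Washing removes the external glucose, the no-sugar wells reveal growth on reserves or other medium components, and fitting after the first doubling excludes the initial adjustment. With readings every ten minutes, any continuing acceleration would show as curvature on the log plot.

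Streptococci also form chains, which changes how they scatter light. A constant difference in OD per unit biomass drops out of an exponential rate, though, and heavy clumping would be apparent in the traces. The uninoculated wells cover background drift and contaminated medium.

Finally, we might pick or select a variant that no longer represents the client's stock. With three colonies, short cultures and three separate starts from the freezer, a sporadic mutant should appear as disagreement between replicates, whereas we are supposing agreement. Any secondary mutation already fixed in the stock is part of what was submitted.

We see little risk of misattribution, so we can run the protocol as drafted and report that the submitted strain grows more slowly on maltose than on glucose in this medium at 37°C.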